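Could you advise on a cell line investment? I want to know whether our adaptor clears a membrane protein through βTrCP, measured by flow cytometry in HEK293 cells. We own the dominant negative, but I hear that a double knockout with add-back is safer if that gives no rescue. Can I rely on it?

Yes, an effect that largely vanishes in the knockout and returns with add-back establishes the requirement. The dominant negative alone misses some Vpu targets despite rescuing controls, and yours could be similar.

First try MLN4924 and dominant-negative Cullin1 separately. If either rescues, delete both βTrCP paralogs and sequence every allele, since a faint leftover effect might mean surviving βTrCP2 or another route. Restore the paralogs individually, as one can matter more. Ligase-binding adaptor mutants can lose other interactions, so rest your verdict on add-back. Order the two cullin reagents now.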